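If you worked on ribosomes, you would assume that finding the protein RPS10 meant finding the small subunit. Split the ribosomes with EDTA, though, and RPS10 drifts off by itself, because removing magnesium also slackens the RNA that holds it. A particle can come through a preparation recognisable and still be missing a piece.

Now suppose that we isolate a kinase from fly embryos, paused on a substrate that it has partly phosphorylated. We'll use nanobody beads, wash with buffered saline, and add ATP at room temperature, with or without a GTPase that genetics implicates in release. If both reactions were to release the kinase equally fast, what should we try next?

Ask what the isolation might have subtracted. Whatever is held least firmly tends to go first, and we seldom monitor it. Our washes stand where EDTA stood, although the chemistry differs, and our RPS10 might be something as small as ADP. In the aPKC–Par6–Lgl complex, washing probably vacates the nucleotide pocket, so ATP enters without the help that regulators normally give. If the fly kinase behaves likewise, we could wrongly write off our GTPase.

So before searching for missing proteins, put ADP back. Try 10 µM with 10 mM magnesium chloride on half the beads, vary the loading time, and skip any further wash. Add 100 µM ATP, with or without GTPase. The nucleotides compete, so titrate their ratio, keeping it matched within each comparison. If our suspicion is right, preloading should slow release by ATP alone, and the GTPase should speed it up again.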